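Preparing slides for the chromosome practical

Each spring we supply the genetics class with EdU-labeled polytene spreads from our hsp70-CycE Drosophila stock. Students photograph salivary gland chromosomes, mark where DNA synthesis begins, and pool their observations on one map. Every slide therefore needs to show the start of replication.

1. Select larvae nearing pupation, because their own replication has mostly finished.
2. Heat for 30 minutes at **35 °C**. The habitual 37 °C delays and staggers entry, probably because transcription recovers unevenly.
3. Rest them at room temperature for 70–90 minutes, so that dissection catches nuclei just starting.
4. Give glands 4 µM EdU in PBS for 7–10 minutes, then fix promptly to preserve early patterns.
5. Before class, try ten-minute intervals from 60 to 100 minutes against unheated controls, looking for uniformly early patterns. The evidence is qualitative, and stocks may differ.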